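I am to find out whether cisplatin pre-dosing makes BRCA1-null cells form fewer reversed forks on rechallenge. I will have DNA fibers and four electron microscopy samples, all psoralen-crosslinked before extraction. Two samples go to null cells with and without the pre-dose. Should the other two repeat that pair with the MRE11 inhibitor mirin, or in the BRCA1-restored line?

Junctions rearranging during extraction would be the usual worry, but crosslinking covers that. What bothers me is that the first design credits everything a drug changes to one process. If it also touches another route to the same readout, the effects merge. Smad6, a BMP inhibitor in sea urchin embryos, probably blocks Nodal too at higher doses, which exaggerates BMP's apparent role.

MRE11 degrades reversed forks, but also acts on the competing route, where forks reprime and leave gaps. Mirin suppresses detectable gaps and may steer those forks into reversal. I could get a rescue even if reversed forks rarely formed, and wrongly blame degradation.

I'll take the restored line, without mirin, since its reversed forks are protected. I'll score internal gaps throughout, and measure degradation separately with 20 minutes of IdU, then 60 of CldU plus cisplatin. Challenge alone should shorten the null cells' IdU tracts. Intact tracts after pre-dosing, with more gaps and less reversal in restored cells, would support suppressed formation.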